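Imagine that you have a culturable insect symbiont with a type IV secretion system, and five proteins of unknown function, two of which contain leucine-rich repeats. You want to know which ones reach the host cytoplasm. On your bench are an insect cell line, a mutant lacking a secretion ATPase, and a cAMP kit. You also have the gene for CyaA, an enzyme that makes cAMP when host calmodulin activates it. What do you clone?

A cAMP reading reports the delivery of a fusion, and that can depend on which end carries the enzyme. You have learned that type IV signals are typically C-terminal, so you will want to put CyaA in front. Yet there are substrates that are efficiently exported only with CyaA behind them. Even your two repeat proteins could have opposite requirements.

Would a Western blot warn you? It would not, because a plentiful, intact fusion may still be something the machine cannot handle. Perhaps a signal is obstructed, or perhaps folding or chaperone contact suffers. Repeat the experiment all month and you repeat the obstruction too.

So first, and above all, clone each protein both ways. Five candidates means ten plasmids, all with the same backbone and promoter, and each reading through to one stop codon at the end of the fusion. Leave signal mapping for later.

Second, prepare unfused CyaA and a known substrate in its proven configuration. Third, show that every fusion is expressed, and put each onto cells in both the normal symbiont and the ATPase mutant. Fourth, find your own background using uninfected cells and the unfused reporter. Make sure the known substrate distinguishes the two strains, or your negatives will tell you nothing.

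Fifth, read the orientations individually and resist taking their mean. A reproducible rise with either one, clearly reduced in the mutant, is evidence of delivery through this system.

Finally, choose your words carefully. One negative orientation is "inconclusive" and sends you back to build the other. Two negatives, both expressed and properly controlled, are "translocation not detected", and you state the constructs and sampling times.

We know of this behaviour from very few proteins, so only your own pairs will show how much it matters in your organism. And if the rear-tagged version wins, you still have not located the signal. That takes a separate experiment.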